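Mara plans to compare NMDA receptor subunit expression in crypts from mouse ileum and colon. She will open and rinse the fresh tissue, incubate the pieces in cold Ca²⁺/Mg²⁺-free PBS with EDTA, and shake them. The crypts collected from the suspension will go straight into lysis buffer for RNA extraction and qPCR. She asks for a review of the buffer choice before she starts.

The buffer is right for this job. Gut crypts, NMDA receptors and a solution without Mg²⁺ do call to mind a real hazard: crypts already established on a coated dish can come off rapidly when Mg²⁺ is left out to unblock those receptors. In a secretion assay, that can cost the cultures, so attachment is first compared with and without Mg²⁺ in spare wells.

Mara, however, is starting with pieces of intestine and collecting whatever comes free. Detachment is the purpose of her incubation. EDTA binds divalent cations and helps release the epithelium from the underlying tissue, and adding Ca²⁺ or Mg²⁺ would use up chelator and work against that release. Her crypts then go directly into lysis buffer, so no later step requires them to hold on to a surface. An attachment comparison would have no bearing on her expression measurements.

She should use the Ca²⁺/Mg²⁺-free PBS with EDTA as written, look at the fractions under the microscope as usual, and extract RNA from those rich in crypts.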